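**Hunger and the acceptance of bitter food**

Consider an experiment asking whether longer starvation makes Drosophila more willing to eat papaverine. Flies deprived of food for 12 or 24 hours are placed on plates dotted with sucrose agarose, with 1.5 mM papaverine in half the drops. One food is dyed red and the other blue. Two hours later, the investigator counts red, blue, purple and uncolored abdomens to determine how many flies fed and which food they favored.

Always color the papaverine drops with sulforhodamine B (0.5 mg/mL) and the plain drops with indigo carmine (0.25 mg/mL). Alternate their positions, but use this pairing for both starvation groups and omit the customary dye reversal.

The reason is that indigo carmine grows less visible in papaverine food as time passes. When the blue is lost, a papaverine feeder joins the uncolored class, and a mixed feeder is credited to plain sucrose alone. Avoidance thus appears too high and participation too low. Averaging with correctly paired plates removes only half of this distortion.

Since a fixed pairing cannot cancel dye preference, test each group separately on red versus blue sucrose. Express participation as the colored fraction of all flies, and accept plates at 50% or above. Compute preference as (red − blue)/(red + blue + purple), reading negative values as avoidance.

The loss of color is known only qualitatively, and no correction factor is available. To examine it, compare dyed drops with and without papaverine when freshly made and again after the complete storage and feeding interval.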